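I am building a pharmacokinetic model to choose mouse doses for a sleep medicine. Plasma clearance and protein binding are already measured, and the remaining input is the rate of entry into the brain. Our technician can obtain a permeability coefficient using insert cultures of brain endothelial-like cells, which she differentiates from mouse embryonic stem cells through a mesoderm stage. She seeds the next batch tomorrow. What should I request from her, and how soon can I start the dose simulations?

Plan your simulations for after next week's assay. A coefficient taken at 48 hours, the familiar human iPSC timing, would include immature-junction leakage, so your model could overpredict brain entry and suggest too low a dose. Ask her for collagen IV/fibronectin coating, which supports about twice the resistance of laminin-511, and daily feeds with retinoic acid. She should log resistance and measure transport on its plateau, probably day 7 or 8, within days 5–10. Her log matters because other lines may mature differently. Confirm your predicted brain exposure in vivo.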